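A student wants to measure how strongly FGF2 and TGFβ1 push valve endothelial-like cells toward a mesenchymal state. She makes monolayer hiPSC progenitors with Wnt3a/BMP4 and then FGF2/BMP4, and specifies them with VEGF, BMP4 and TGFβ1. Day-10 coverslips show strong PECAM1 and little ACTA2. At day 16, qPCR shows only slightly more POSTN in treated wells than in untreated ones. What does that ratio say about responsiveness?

Calling the cells unresponsive would assume that the control stood still. Let B be day-10 expression, and U and I be untreated and induced day-16 expression. Then I/U = (I/B)/(U/B), so spontaneous change divides the apparent response. Specification with BMP4 and TGFβ1 can leave cells drifting toward mesenchyme, raising U/B, which no day-10 stain measures.

To hold U/B nearer one, she should rederive in E6 with only 100 ng/mL VEGF and maintain that dose in controls. Labs' outcomes and drift timing vary, so she must measure U/B and confirm PECAM1 and nuclear NFATC1 at day 16.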